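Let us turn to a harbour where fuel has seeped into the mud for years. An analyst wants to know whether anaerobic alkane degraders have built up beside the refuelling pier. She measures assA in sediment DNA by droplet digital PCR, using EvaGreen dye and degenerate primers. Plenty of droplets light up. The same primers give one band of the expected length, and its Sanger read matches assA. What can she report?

Most people would report a minimum, since primers miss variants. But EvaGreen, like SYBR, lights up any double-stranded product, including unrelated genes that broad primers copy. Products of similar length share a band, and individually rare sequences vanish in a Sanger trace, even when most sequence types are not assA. Her count may therefore be inflated. She should deep-sequence products from high-count, low-count and uncontaminated mud, then multiply each count by its fraction of target reads as a rough check. Only if the pier still exceeds clean mud should she claim enrichment.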